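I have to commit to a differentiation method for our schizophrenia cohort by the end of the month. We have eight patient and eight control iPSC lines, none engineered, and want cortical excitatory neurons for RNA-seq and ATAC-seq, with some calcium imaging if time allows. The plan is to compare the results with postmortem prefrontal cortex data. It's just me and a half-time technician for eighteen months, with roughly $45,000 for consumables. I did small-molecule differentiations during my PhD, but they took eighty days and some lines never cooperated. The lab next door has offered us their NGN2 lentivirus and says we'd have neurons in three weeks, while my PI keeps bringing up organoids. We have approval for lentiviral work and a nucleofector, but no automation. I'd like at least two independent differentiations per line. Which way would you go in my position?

I'd use NGN2, since 32 differentiations is manageable for your team. Organoids suit developmental questions but would stretch your budget and staffing.

1. Pilot the lentivirus on two lines, then bank selected polyclonal pools at matched, low MOI. If silencing appears, nucleofect piggyBac NGN2 instead.
2. Set forebrain identity first with six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, then induce with 2 µg/mL doxycycline. Replate two days later into Neurobasal/B27 without vitamin A, avoiding Neurobasal Plus/B27 Plus for the first week because it can posteriorise young neurons. Check FOXG1, TBR1, VGLUT2 and off-target PRPH and HOXA1 before scaling.
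3. Balance patients and controls within batches, harvest around day 28, and treat donors as your replicates.
4. Image separate astrocyte co-cultures at six weeks.

These neurons will be fetal-like, so compare disease signatures with postmortem excitatory neurons at pathway level. Get sequencing quotes now, as that could take a third of your budget.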